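Simplifying an assay can remove the very circumstance that makes a factor matter. In the fungus Trichoderma, variants with improved enzyme output can be indistinguishable from their parent just after germination. They emerge after days of induction, probably because protein processing and metabolism limit output only when secretion is heavy.

A gentle behavioural test likewise understates what flatworms lose when their glia, or neural support cells, are depleted. Rested animals still find the dark, and a marked defect appears only after lengthy agitation in bright light. The convenient condition is, in both cases, the uninformative one.

**Worked case**

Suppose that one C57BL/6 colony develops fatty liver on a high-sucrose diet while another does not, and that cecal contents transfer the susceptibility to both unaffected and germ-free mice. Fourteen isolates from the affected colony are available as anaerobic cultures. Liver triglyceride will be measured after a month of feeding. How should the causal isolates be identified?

Splitting a working system into parts risks depriving each part of what made it effective. For a gut isolate, the counterpart of induction or agitation may be the surrounding community, although the evidence for this explanation is limited. Whole contents import that community, so their success says little about how germ-free or unaffected mice will respond to one organism. Either could yield false negatives.

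Instead of adding a load, preserve the context by returning isolates to antibiotic-treated mice of the affected colony. Start with vancomycin at 0.25 g/L in water for two weeks. Verify lasting loss of the trait, depletion of the candidates and survival of other residents. After withdrawal, pellet 10 mL of a 48-hour culture, resuspend it in 1 mL of saline, and give 200 µL per mouse, repeating daily for eight days. Then start the diet, alongside untreated and antibiotic-only mice from that colony gavaged with saline.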